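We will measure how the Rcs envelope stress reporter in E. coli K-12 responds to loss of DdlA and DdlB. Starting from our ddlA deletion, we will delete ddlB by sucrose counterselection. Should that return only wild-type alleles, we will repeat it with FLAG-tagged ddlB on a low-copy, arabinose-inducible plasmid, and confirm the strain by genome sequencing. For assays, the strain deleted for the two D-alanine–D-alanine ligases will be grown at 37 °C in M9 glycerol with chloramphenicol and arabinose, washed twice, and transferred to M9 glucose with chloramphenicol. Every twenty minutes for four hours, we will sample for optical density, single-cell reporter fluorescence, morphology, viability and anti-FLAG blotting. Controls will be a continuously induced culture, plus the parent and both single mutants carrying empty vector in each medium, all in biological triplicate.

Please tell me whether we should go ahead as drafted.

The construction plan is sensible. Losing both ligases should be lethal, so recovering only wild-type alleles is likely, and the complemented route anticipates this. Deleting ddlB could disturb the downstream ftsQAZ genes, which draw some transcription from promoters inside it, but the ddlB single mutant and the induced culture should reveal any resulting division or Rcs phenotype. Sequencing addresses suppressors, and the controls in each medium cover the carbon switch and chloramphenicol.

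My main concern is the four-hour window. Glucose stops new synthesis, but existing DdlB will probably disappear mainly by dilution. Promoter shutoff works quickly when cells divide rapidly and the protein starts near the level they need. Here, cells moving from glycerol into minimal glucose may manage only three or four doublings, giving roughly an eightfold to sixteenfold reduction. Even a low-copy plasmid can supply a large excess when fully induced, and a fraction of normal ligase activity may sustain wall synthesis.

The risk is therefore that sampling ends before the cells run short of D-alanine–D-alanine. The FLAG blot would not settle this, because it has no native DdlB level for comparison, and a band can fade substantially while enough enzyme remains. A flat reporter trace could then look like Rcs indifference to ligase loss. Normal growth and morphology would flag the problem, but only after the full triplicate series had been spent. I cannot tell how large the starting excess will be, though this outcome seems plausible enough to check.

Go ahead with construction, but precede the full assay with one small depletion pilot. Grow the strain at a few arabinose concentrations, shift to glucose, and follow optical density and morphology for eight to ten generations, diluting to maintain exponential growth. Then use the lowest concentration that gives uniformly normal starting cells, and place the twenty-minute sampling window so that it begins well before the observed bulging or lysis and runs through it.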